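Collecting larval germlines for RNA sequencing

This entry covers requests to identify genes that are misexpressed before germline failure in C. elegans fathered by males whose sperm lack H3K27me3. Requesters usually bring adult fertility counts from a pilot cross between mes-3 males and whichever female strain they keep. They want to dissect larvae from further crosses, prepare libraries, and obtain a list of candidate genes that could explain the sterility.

Establish that the cross produces sterile adults before collecting any RNA. The phenotype is reported to depend on mothers carrying both one mutant mes-3 copy and two fem-2(ts) copies. With another female strain, you may sequence germlines that were never going to fail.

1. Take both parents from mes-3(bn35)/hT2-GFP; fem-2(b245ts), maintained at 15 °C. The fem-2 allele is part of the sensitization, so fog-2 cannot be assumed to do the same job.
2. Transfer L4 hermaphrodites to 24 °C and use their GFP-positive daughters as mothers. Starting a generation early lets the mothers develop entirely in the warmth. Verify that they have no self-progeny, which would contaminate the samples.
3. Grow fathers at 15 °C. GFP-negative sons of heterozygous mothers already provide unmarked sperm, and their GFP-positive brothers provide marked sperm.
4. Mate and rear at 15 °C. Warmer plates would yield larvae sooner, but may not preserve the phenotype.
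5. Sort larvae by GFP, and let some siblings from every collection reach adulthood. With unmarked sperm, expect roughly nine in ten homozygotes and three in four heterozygotes to be sterile. Control sterility should be low.
6. Sequence at least three independent collections that pass this check. Compare marked with unmarked sperm within each offspring genotype, so that genotype does not confound the gene list. Heterozygous siblings cannot serve as rescued controls, because most also become sterile.
7. If the requester's pilot was fertile, repeat it beside this cross before invoking zygotic MES-3. Vary the feminizing mutation and rearing temperature separately, with the mothers' temperature history fixed. This check matters because the background requirement has little comparative support and no known mechanism.
8. Label the gene list with the maternal genotype and all temperatures, since it may not describe wild-type animals.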